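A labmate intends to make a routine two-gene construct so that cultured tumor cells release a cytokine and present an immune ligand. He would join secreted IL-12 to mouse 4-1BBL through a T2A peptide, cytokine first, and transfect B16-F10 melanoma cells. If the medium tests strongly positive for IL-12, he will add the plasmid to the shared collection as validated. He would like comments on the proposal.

Review: The proposed test would approve a plasmid that fails at one of its two jobs. T2A produces two proteins from a single reading frame, which makes it tempting to let one vouch for the other. Yet B16-F10 cells in culture secrete IL-12 well from this layout while showing next to no 4-1BBL surface staining.

He should swap the genes. The ligand keeps its membrane anchor, loses its stop codon and gets no extra signal peptide. After T2A comes IL-12, with its own signal peptide and the stop codon.

Validation should compare this plasmid with separate plasmids and a negative control, using the same total DNA. At 48 hours he needs both a cytokine ELISA and flow cytometry for ligand on intact cells.

In B16-F10, the swap recovers a ligand-positive share close to that of separate plasmids, though interferon-gamma induction from spleen cells stays several times lower. How far the ligand loss carries to other systems is uncertain, so borrowers should test any ligand-last design in their own cells. He should deposit the swapped plasmid once both products are confirmed.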